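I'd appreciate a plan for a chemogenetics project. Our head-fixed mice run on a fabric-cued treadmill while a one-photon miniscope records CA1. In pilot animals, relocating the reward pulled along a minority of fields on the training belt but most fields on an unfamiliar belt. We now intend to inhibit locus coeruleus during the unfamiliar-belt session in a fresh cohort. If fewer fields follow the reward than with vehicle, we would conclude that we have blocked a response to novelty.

First establish that the response you want to block depends on novelty. Your unfamiliar belt is also the second place these mice perform the task, and goal referencing can dominate a second environment even after it becomes familiar. Inhibition could reduce either effect and give you the same graph.

Start with untreated mice, balancing belt order and training with a fixed reward. Obtain the first-belt baseline before introducing the other belt. Test the second belt on day one, then give it as many training laps as the first and test again. This last session matters most. Meanwhile, give other mice the same schedule of tests on their first belt to reveal drift and the effects of repeated relocation.

Each test needs about 100 laps before and after a half-belt relocation. Compare, per mouse, the fractions of retained fields that follow, stay or do neither.

If following subsides with training, your novelty interpretation is reasonable. If it remains above the controls, frame the inhibition experiment around environment history. Either could happen, because the lasting bias is thinly documented and findings vary across labs for unexplained reasons.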